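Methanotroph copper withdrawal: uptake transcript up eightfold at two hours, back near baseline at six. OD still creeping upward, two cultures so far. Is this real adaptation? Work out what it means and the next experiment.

It could well be adaptation, but two cultures and one transcript only establish a provisional pulse. My best guess is that the cells induced uptake, then scavenged trace copper or drew on stores, which switched the signal off. Alternatively, transcription fell as growth stalled, or the reference gene shifted. Creeping OD cannot separate these, because storage polymer can raise it without division.

The most useful next experiment is a time course with a second challenge:

1. Split at least three independent cultures into copper-free medium and identically washed controls at your usual copper concentration. Use acid-washed vessels and replenish methane and oxygen.
2. Sample at 0, 1, 2, 4, 6 and 24 hours. Measure the uptake transcript, pmoA and, if present, mmoX against two validated references.
3. Follow methane consumption and cell counts, and save pellets and supernatants for copper analysis by ICP-MS.
4. At six hours, give one portion copper, transfer another to fresh copper-free medium, and leave a third alone.

Sustained methane oxidation and division, with renewed induction after transfer, would support adaptation through scavenging. Rising mmoX would suggest a switch to soluble methane monooxygenase, which can take longer than six hours. Falling activity that copper rescues means the cells are still limited. If copper does not help, check gas supply and pH, particularly if the controls also slow.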